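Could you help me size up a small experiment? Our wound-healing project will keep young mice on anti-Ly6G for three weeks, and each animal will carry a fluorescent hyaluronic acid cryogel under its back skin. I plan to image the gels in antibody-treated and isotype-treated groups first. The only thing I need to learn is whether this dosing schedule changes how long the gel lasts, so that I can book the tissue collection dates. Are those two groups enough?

Yes, those two groups are enough.

This design runs into trouble when an unchanged curve is used to say which cells break down the gel. With subcutaneous hyaluronic acid cryogels, antibodies can nearly empty the blood of neutrophils while leaving some in the implant, so normal degradation cannot show that neutrophils are dispensable. But you are asking only whether your schedule changes gel lifetime. Your comparison measures that directly, whichever cell does the work.

Randomize mice of the same sex, age and background to anti-Ly6G or isotype, using exactly the doses and timing intended for the wound project. Give them gels of equal volume from one batch. Image both groups on the same days with fixed settings, and divide each gel's signal by its day 3 value. Find the time at which each falls to half, then report the difference between groups with a confidence interval, treating the mouse as the unit.

Describe the result as the effect of the regimen on implant lifetime, and book your collections from the treated group's curve.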